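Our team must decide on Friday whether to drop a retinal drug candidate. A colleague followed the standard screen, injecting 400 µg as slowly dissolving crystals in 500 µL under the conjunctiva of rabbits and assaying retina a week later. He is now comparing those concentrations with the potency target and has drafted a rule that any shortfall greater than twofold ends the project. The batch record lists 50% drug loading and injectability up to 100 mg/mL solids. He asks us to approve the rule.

The striking detail is that 500 µL carried a dose that fits in 8 µL, since dose/(loading × maximum solids) is 400/(0.5 × 100). With slowly dissolving particles, that much dilution can lower retinal levels severalfold despite covering more sclera. Greater loss to conjunctival blood and lymph is a plausible reason, as is reflux. His twofold rule could therefore discard a workable compound.

If the existing concentrations meet the target, the candidate can advance. If they miss, he should postpone the decision and compare 8 µL with 500 µL, placing both posteriorly and matching drug and excipient masses. He should first verify that the needle delivers the full small dose reproducibly, then record leakage at each injection. The scatter in his existing log concentrations can be used to size the groups for a threefold difference. The stopping rule should apply to the better arm.

He should not simply multiply his current values by a correction factor. The evidence is too sparse to supply one, so the gain must be measured for these crystals.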